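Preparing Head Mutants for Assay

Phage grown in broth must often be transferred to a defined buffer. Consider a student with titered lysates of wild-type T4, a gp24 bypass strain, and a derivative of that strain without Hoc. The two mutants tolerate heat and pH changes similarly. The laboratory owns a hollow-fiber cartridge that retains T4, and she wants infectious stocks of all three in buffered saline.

Heat and pH tolerance do not predict survival under flow. When gp24 and Hoc are both absent, pumped filtration can inactivate phage that the membrane retains. The student should therefore exchange the double mutant by gravity size exclusion, collecting the void peak and accepting some dilution.

Because evidence is limited and no safe pressure is known, filtering either mutant first requires repeated pilots alongside wild type and unpumped controls. Recovery equals (final titer × final volume)/(starting titer × starting volume). Only a strain that consistently yields enough infectious phage should be scaled up.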